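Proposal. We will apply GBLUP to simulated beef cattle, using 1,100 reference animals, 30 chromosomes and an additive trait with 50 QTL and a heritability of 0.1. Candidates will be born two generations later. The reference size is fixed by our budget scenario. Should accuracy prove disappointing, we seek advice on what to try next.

Review. Your signal is sparse as well as weak. Estimators that distribute their trust evenly get little help from sparsity, so their performance need not be the ceiling. GBLUP does this across markers, whereas trees can probably gain by attending to the few large QTL. Blaming the records alone could leave usable accuracy unclaimed.

Try a random forest next. Once tuned, it can beat GBLUP on an additive trait with about 50 QTL, and scarce, noisy records like yours favour that advantage. The evidence is narrow, and any improvement will likely be modest. Reserve one replicate for tuning, then compare the two on the same 20 replicates, using paired differences in accuracy. Check 100 and 5,000 QTL as well, and expect to return to GBLUP there, since it keeps its accuracy while the forest slips.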